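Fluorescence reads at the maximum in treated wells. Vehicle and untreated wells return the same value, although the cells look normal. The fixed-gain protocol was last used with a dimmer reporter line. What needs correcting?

The gain is almost certainly too high. A setting chosen for the dimmer line is saturating the detector, so treated, vehicle and untreated wells all return the same ceiling value. Those readings cannot be rescaled, but you can reread the plate if it is still in good condition.

Choose the well you expect to be brightest and run the automatic gain adjustment on it, or lower the gain manually until it reads about 70 to 80% of the maximum. Aim nearer 50% if the signal will rise over a time course. Then check that the dimmest samples sit clearly above medium blanks and, ideally, cells without the reporter. A twofold dilution series of the new line will confirm that the response is linear across your working range.

If the wells still saturate at low gain, read an empty well and one containing only medium. A very high empty well points to excitation light reaching the detector, so check that the filters or wavelengths suit this reporter and that their bandwidths do not overlap. If only the medium is high, read in phenol red free medium or HBSS. If both are low, the cells are simply very bright, and you can narrow the bandwidths, excite off peak or seed fewer.

Save the new settings as a separate protocol named for this line, and keep the gain fixed across all plates you intend to compare.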